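Normal output means a normal enzyme, or so anyone screening bacterial mutants would suppose. In fact, a sensor kinase can lose much of its activity and still control a light-producing reporter fully, so important residues get labelled dispensable. Any output that saturates early conceals differences upstream.

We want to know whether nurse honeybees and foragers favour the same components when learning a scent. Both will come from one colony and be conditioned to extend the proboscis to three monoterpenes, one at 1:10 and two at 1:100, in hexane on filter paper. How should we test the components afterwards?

Extension is also a downstream output with an upper limit, beyond which extra input goes unrecorded. Given a strong odour, a feeble memory probably drives it as a feeble kinase drives the reporter. Both groups could seem to learn everything equally.

Testing only at training concentrations therefore risks erasing the preferences you want to compare. Kinase activity can be measured directly, but memory must be probed with fainter cues.

1. Prepare all components at 1:10, 1:100 and 1:1000. Expect the last to be informative.
2. Check that separate nurses and foragers can learn and discriminate each at 1:1000.
3. Pilot both groups. Dilute further if everything matches the blend, or less if all responses collapse.
4. Test at least 30 bees per group, weakest dilution first, and compare their component profiles at that level.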